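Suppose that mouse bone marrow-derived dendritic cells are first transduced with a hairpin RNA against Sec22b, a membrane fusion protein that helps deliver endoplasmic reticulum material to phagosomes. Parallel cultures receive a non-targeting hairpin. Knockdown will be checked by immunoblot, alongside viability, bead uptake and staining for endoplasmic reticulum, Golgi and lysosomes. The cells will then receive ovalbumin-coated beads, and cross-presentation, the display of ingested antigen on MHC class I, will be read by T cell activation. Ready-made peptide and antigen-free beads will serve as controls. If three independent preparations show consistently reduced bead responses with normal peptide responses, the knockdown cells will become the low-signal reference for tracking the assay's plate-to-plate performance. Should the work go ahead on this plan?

Hairpin RNAs can repress unintended transcripts through short seed matches, and a non-targeting hairpin does not reproduce those effects. Reduced cross-presentation could therefore arise partly or wholly from something other than Sec22b loss, even with a convincing immunoblot. That would matter for a claim about mechanism. A low-signal reference, however, only needs to give a reproducibly low response, and the same hairpin should carry the same unintended effects into each preparation.

Knockdown will also be incomplete. Residual protein or untransduced cells will contribute signal, and because T cells respond nonlinearly to antigen, modest differences in knockdown could become larger differences in activation. This bears directly on the intended use, but it is also what the three independent preparations test. Strong amplification would appear as inconsistent bead responses, and the cells would fail the stated condition. Plates compared using one preparation would share the same knockdown level anyway.

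General cell damage could produce a low but unstable signal. Viability, bead uptake and organelle staining would reveal gross deterioration, while the peptide response shows that surface MHC class I and T cell stimulation remain functional. A saturating peptide dose might hide a mild defect, but a mild, repeatable defect would not disqualify a reference whose purpose is to read low.

Finally, the response could sit so near background that it tracks little, or traces of free peptide on the beads could lift it towards the normal level. Antigen-free beads define the floor and the non-targeting cultures define the normal response, so the position of the knockdown cells between them will be visible. Enough free peptide to bypass processing would erase the reduction required for adoption.

The work should go ahead on this plan. The acceptance condition directly tests the behaviour needed from the reference, and there is good reason to trust it for tracking plates whether or not Sec22b loss explains the reduction.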